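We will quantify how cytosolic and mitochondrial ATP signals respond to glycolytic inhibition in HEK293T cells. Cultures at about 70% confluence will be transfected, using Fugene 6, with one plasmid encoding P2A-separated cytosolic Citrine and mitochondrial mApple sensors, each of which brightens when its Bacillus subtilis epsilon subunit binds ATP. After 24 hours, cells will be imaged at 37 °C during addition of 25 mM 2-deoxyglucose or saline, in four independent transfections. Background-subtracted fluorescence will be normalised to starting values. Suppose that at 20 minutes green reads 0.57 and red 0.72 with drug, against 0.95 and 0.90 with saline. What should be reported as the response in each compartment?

Normalising to the starting value works for cells that stay in place, with a stable amount of sensor and drift that the control shares. Adherent HEK293T cells imaged for 20 minutes fit those assumptions well. Little new sensor will accumulate, and your saline series captures bleaching and the disturbance of addition. That drift differs between colours, 5% for green and 10% for red, so each needs its own correction.

One possible worry is that the sensors disturb the metabolism they report. They would need to bind a sizeable share of the ATP or impair mitochondrial import. Sensor concentrations are roughly micromolar to tens of micromolar against millimolar ATP, and the isolated epsilon subunit binds ATP without hydrolysing it. Both arms also carry the same expression burden. Apart from exceptionally bright, unhealthy cells, I would not expect this to matter.

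Converting brightness to ATP relies on more, because sensor response curves are established at controlled pH. Both fluorophores can respond to pH, and the cytosol and matrix differ in pH and probably in starting sensor occupancy. A shift of a few tenths of a unit could contribute to the change, so concentrations would need calibration and a pH control. However, 25 mM 2-deoxyglucose both consumes ATP and inhibits glycolysis, making a real fall the likeliest main cause, and your stated quantity is the signal.

Report the cytosolic signal as 0.57/0.95 = 0.60 of control, a 40% decrease, and the mitochondrial signal as 0.72/0.90 = 0.80 of control, a 20% decrease, at 20 minutes. Calculate these ratios within each transfection and show the drug and saline traces. Describe them as saline-corrected decreases in sensor fluorescence, consistent with ATP falling in both compartments, without implying that cytosolic ATP concentration fell twice as much.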